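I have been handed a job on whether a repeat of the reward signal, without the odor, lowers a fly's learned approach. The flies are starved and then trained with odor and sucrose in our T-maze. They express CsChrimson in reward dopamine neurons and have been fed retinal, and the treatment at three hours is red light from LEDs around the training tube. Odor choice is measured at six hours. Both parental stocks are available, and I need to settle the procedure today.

My first question is whether the training tube is an acceptable place for the treatment. It would be a poor choice if I were feeding the flies sucrose again. Sugar weakens this memory in housing-type agar vials with no added odor, and leaves it intact in the maze or alongside a novel odor. Vials work even for vial-trained flies, so that is not a matter of leaving the training context.

But my treatment is direct activation of reward dopamine neurons, and memory loss produced that way does not have the vial requirement. I can use the tube and its LEDs as proposed.

1. I will keep the flies on 1% agar at about 23°C and 60% humidity, shielded from light to avoid unintended activation.
2. I will train reciprocal sets, swapping which odor accompanies sucrose, so that innate odor bias averages out.
3. At three hours, I will load the flies into the training tube and deliver the rig's established light program, without odor or sugar.
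4. Flies of the same genotype will spend equal time in an unlit tube. I will also run parental controls with and without light, to catch effects of illumination itself. The order of groups will alternate between runs.
5. All groups will go back onto sugar-free agar until I test them at six hours with the LEDs off.
6. I will subtract the count at the unrewarded odor from the count at the rewarded odor and divide by their sum. Each reciprocal pair averages to one replicate, and I want ten or more per condition.
7. After confirming that unlit flies remember, I will test whether light lowers the score more in the experimental genotype than in the parental controls.

If it does, I will call that reduced memory expression, because choice counts cannot establish erasure.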